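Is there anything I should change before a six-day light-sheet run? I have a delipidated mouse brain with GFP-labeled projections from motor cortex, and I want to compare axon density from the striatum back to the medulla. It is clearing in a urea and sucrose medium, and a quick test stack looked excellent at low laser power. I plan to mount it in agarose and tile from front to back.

Yes, add 1 g of EDTP (Quadrol, not EDTA) per 99 g of medium, and use that for equilibration, the agarose and the chamber bath. Recheck the refractive index. Low power cannot stop GFP fading as it sits at room temperature, so your medulla could look sparsely innervated just because it comes last. EDTP makes cleared tissue roughly 40% brighter and slows the decline. Support for protection over days is largely qualitative, so first run spare slices with and without it on your schedule. Keep exposure low, and revisit your first tile afterward.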